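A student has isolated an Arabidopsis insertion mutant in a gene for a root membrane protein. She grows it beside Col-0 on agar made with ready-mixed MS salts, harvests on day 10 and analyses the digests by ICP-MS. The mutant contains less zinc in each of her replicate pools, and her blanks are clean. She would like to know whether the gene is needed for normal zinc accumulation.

The ready-mixed salts are the detail to examine. Such products may include citrate, at 50 µM in one case, although the published MS recipe has none. This chelator can depress seedling iron and alter zinc unequally across genotypes, so growing Col-0 alongside offers no protection.

The student should make standard MS from its separate salts, keeping citrate out of the other additives. She then divides the batch, supplements it to 0, 50 and 100 µM citrate, and sets every portion to pH 5.7. Both genotypes go on all three media and on the purchased mix, whose complete ingredients she requests. Each combination needs at least three pools of roughly 200 seedlings, harvested on day 10 and ideally again later.

For zinc and iron, she calculates mutant divided by Col-0 and tests for a genotype-by-citrate interaction. A constant deficit supports her first reading. A deficit that requires citrate is real but conditional, and she should report it that way. Few data exist on this effect, so her mutant could behave either way.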